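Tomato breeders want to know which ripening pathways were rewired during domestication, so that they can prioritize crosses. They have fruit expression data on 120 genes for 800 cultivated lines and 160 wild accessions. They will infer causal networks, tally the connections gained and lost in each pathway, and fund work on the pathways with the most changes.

Question 1. Why would tallies from one graph per group mislead the breeders?

Answer. The cultivated panel can detect weak connections that the wild panel also has but misses. These count as gains, so a pathway rich in weak shared edges could win funding without having changed.

Question 2. How should gains be scored, and should the panels be made equal first?

Answer. They should keep their sizes. Repeatedly resample 800 cultivated and 160 wild entries with replacement, refit, and subtract each edge's wild frequency from its cultivated frequency. Equalizing removes some false gains, but the loss of true gains usually outweighs that benefit. Since false gains can persist, the tallies remain provisional.

Question 3. What changes when scoring losses, and how do scores become counts?

Answer. Losses are wild-only edges, so reducing the cultivated panel costs no power to detect them. Repeatedly select 160 cultivated lines without replacement, and subtract their edge frequency from the wild bootstrap frequency. AUROC normally holds or rises. Before counting, choose each direction's threshold by maximizing F1 on realistic simulations with these panel sizes.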